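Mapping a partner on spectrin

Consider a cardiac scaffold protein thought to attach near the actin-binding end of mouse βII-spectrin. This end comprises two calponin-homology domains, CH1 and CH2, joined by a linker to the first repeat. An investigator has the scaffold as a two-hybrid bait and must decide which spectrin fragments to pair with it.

Cutting between domains protects folding, but it also preserves any inhibitor within a domain. Here the first helix of CH2 can hold binding near background even after CH1 is deleted. The investigator should therefore make residues 185–411, which omit the helix, alongside 169–411, which retain it. Growth of the shorter prey at much higher 3-aminotriazole concentrations indicates inhibition, provided both are expressed. Because partial domains can stick nonspecifically, bait point mutants and similarly truncated paralogues are necessary controls. Relevance in heart cells requires separate evidence.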